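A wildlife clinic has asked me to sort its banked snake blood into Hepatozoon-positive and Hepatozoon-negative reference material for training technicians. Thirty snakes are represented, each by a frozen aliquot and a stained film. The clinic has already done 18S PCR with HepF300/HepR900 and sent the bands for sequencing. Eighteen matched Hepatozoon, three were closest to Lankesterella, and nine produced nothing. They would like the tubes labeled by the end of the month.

A direct sequence shows whichever template won the PCR, and with HepF300/HepR900 an eimeriorinid tends to beat Hepatozoon, despite the primers' design. My three Lankesterella-like tubes could therefore contain both, however tidy their traces. If I shelved them as negatives, a trainee who correctly found Hepatozoon would be marked wrong.

Those three go into a holding box labeled "eimeriorinid present, Hepatozoon undetermined." Fortunately the bank holds blood, which is better for detection than tail tissue, and I can extract it by salt or kit.

To release a tube, I need different evidence. I will use the hemogregarine-specific HEMO primers and look through the films. Gamonts are enough to keep a tube out of the negative set. Their absence is not enough to put it in, which requires a negative independent molecular test.

Since this is reference material, I also want melt-curve qPCR on all thirty, especially the nine blanks, which may hold low-level infections. I will start with 10 ng/µl DNA and plasmid standards covering 5 to 500,000 copies. My cutoff will be the cycle at which replicate differences begin to exceed one cycle. After establishing peak positions with controls, I will look for additional peaks and sequence those products. Mixed tubes cannot serve as intensity references, as both amplicons contribute signal. Nor should I assign close Hepatozoon haplotypes from melting, which calls for sequencing a more variable fragment.

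The inventory will show every method's result for each parasite, with any verified positive deciding the label. Until the holding box is empty, the detected share ranges from positives/total to (positives + unresolved)/total, currently 18/30 to 21/30. I will not certify Hepatozoon-only tubes as free of eimeriorinids, which any of these methods can miss.

The evidence for masking is thin, so I can check it in snake extracts by mixing known templates.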